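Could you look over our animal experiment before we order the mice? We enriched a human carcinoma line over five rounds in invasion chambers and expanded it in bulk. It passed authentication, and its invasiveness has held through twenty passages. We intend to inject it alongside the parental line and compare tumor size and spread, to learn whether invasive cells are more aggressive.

Add a measurement of which cells go in and which come out. Neither of your checks establishes purity, and residual parental-like cells could generate almost all the disease you would ascribe to invasive ones.

1. Before injecting, seek a heritable marker by DNA-content cytometry and copy-number profiling of sorted peaks. Failing that, consider barcoding characterized clones.
2. Measure each subpopulation in the actual injection batch, since proportions drift in culture.
3. Save every tumor, recurrence and accessible metastasis unfixed, and freeze a portion for DNA.
4. Mince the remainder in 0.1 M citric acid with 0.5% Tween-20, pass it through 50 µm mesh, and stain with DAPI.
5. Gate out doublets and mouse nuclei. Divide each subpopulation's count by all human tumor nuclei, and set that fraction beside its starting value. Your conclusion rests on this comparison.
6. Verify lineage with a second marker, because selected cells that shed chromosomes can resemble parental ones.

Assign each lesion to the cells it contains. Should the enriched population disappear, purify it, recheck invasion and inject it alone before calling it poorly tumorigenic.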